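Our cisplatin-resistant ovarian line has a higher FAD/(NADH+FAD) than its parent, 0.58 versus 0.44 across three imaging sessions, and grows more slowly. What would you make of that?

The resistant line looks more oxidized, and my best guess is that it relies more on respiration and less on glycolysis than its parent. That occurs in some cisplatin-resistant ovarian lines, but slower growth or even impaired respiration can raise the ratio, so I wouldn't tie it to resistance yet.

Start by looking at the two channels separately in your existing images, and check that the gap holds in each session. Then I'd consider these explanations, in order.

1. The cells may be oxidizing NADH faster. Image both lines before and about 10 minutes after 1 µM rotenone plus 1 µM antimycin A, with FCCP titrated around 0.5 to 2 µM in separate dishes. A resistant line that sits nearer its FCCP value and gains more NADH on inhibition would fit. Higher oxygen consumption and lower lactate output per cell would confirm it.
2. The ratio may be tracking growth. Match confluence and time since feeding, then slow the parent with low serum for 24 hours. If it approaches 0.58, growth could explain much of the gap.
3. Maintenance cisplatin, if you use it, may be causing ongoing stress. The NADH channel includes NADPH, which antioxidant defenses consume. Repeat after two or three drug-free passages, and test both lines for mycoplasma meanwhile.
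4. Respiration may be chronically impaired, since cisplatin damages mitochondrial DNA. Acute inhibition lowers the ratio, but a lasting defect can leave NADH low and the ratio high. Evidence is mixed and this may not hold in ovarian cells, so check by adding oligomycin, titrated on the parent. If NADH rises in the parent but barely moves in the resistant line, suspect a defect and confirm by measuring oxygen consumption.
5. Some of the FAD signal may be lipofuscin, which accumulates in stressed or senescent cells. Look for bright, broadly emitting puncta that ignore the inhibitors, and mask them out.

I'd do the inhibitor experiments first, on drug-free cultures at matched density and glucose, with a low-serum parent alongside. Keep the imaging settings fixed and count independent cultures as your replicates.

If the resistant line does respire more, run a cisplatin dose response in both lines with and without a minimally toxic dose of a respiratory inhibitor such as phenformin. Selective resensitization would suggest the metabolic shift matters for resistance. Use colony formation or growth-corrected cell counts, because MTT and resazurin themselves depend on redox metabolism.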